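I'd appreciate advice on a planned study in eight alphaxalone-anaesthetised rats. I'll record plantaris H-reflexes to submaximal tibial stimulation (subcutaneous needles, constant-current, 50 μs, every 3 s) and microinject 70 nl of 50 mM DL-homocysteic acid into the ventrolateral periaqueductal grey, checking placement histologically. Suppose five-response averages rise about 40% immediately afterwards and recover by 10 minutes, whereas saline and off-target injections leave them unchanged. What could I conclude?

Your H-reflex depends on both the afferent volley and the spinal response to it, so I would first consider whether stimulation could change. Submaximal responses are sensitive to needle position, and periaqueductal activation can alter limb blood flow or tone. However, constant-current delivery compensates for impedance changes, and drift would also affect the control injections. Needle movement would have to increase recruitment consistently across anaesthetised rats and then reverse within ten minutes, which is unlikely. A stable M-wave in the same sweeps, where present, would confirm this.

Stimulating every three seconds leaves some post-activation depression, but that settles within a few pulses and is shared by the controls, so it should not itself create an injection-locked 40% rise.

You could reasonably conclude that exciting neurones in the ventrolateral periaqueductal region transiently facilitates the plantaris H-reflex under alphaxalone. Saline argues against a volume effect, the off-target injections support localisation, and homocysteic acid largely spares passing axons. The result would not distinguish increased motoneurone excitability from enhanced Ia transmission, such as reduced presynaptic inhibition, or identify the descending route.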